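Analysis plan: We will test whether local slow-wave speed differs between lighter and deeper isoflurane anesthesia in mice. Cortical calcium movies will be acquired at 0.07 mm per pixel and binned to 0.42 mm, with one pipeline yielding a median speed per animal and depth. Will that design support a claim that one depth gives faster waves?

We will first downsample the originals by factors 1–6, redetect waves with proportionally scaled clustering, and plot speed and planarity against spacing for each depth. One shared grid is insufficient, because coarsening can raise planarity and invert speed rankings. That inversion is known from limited data on different anesthetics, so between depths it is a risk to check. Neither planar coarse maps nor the finest estimate will count as proof. We will claim a ranking for 0.07–0.42 mm if it persists throughout, and otherwise declare it scale-dependent.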